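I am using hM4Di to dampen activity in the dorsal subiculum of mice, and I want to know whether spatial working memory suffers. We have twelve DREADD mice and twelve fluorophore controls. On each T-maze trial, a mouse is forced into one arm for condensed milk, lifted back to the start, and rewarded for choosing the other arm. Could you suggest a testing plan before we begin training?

Most people would wipe the arms and compare ligand with vehicle. That leaves scratches and textures which an impaired mouse may use to compensate. Add a rotated condition, practiced drug-free for at least four sessions. Block one arm of a symmetrical cross maze, and between sample and choice turn it unpredictably by 90° or 180° either way. Reposition the block, start from the same room position, and reward the room location opposite the sample. Test both groups under ligand and vehicle in both conditions, with matched delays. This procedure comes from rats, so confirm that control mice stay well above chance.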